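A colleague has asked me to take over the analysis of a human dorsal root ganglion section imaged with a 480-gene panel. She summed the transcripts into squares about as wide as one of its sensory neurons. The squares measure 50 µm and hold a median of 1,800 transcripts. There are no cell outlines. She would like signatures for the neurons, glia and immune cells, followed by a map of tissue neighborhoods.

These counts arise when individually imaged molecules are added up within squares, so each square is a mixture of whatever cells overlap it. Independent component analysis can separate that mixture as long as each type's genes visibly rise and fall together.

Matching squares to cells causes trouble when it means widths near 10 µm with a panel like this. Such squares contain sparse fragments, and components can collapse onto single genes. Here the neurons are large, and the squares are 50 µm across with a median of 1,800 transcripts. That sparsity is absent, so I'll use her grid as it stands.

1. I'll remove squares with fewer than five transcripts, which should mostly lie off the tissue.
2. I'll normalize with sctransform to account for differences in total counts, keeping all 480 genes.
3. I'll run FastICA with about 100 components. I can combine extras afterward, whereas asking for too few would leave distinct signals joined.
4. Because signs are arbitrary, I'll set each component's most extreme weight to be positive. I'll retain components with kurtosis greater than 3.
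5. Within each component, I'll subtract the mean loading from every gene's loading and divide by the standard deviation. Genes scoring at least 3 in absolute value will form its signature.
6. I'll name components from those genes and their maps. Satellite glial markers should appear together among the neuronal cell bodies, for example, and macrophages should have several coherent markers of their own.
7. I'll merge redundant components and throw out artifacts, uninterpretable signals and anything limited to a handful of squares.
8. I'll cluster the squares on the remaining components and plot the clusters on the section.

The clusters will give her the neighborhoods, and the component weights will show where each cell type contributes. If she later asks about individual neurons, we will need segmentation.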